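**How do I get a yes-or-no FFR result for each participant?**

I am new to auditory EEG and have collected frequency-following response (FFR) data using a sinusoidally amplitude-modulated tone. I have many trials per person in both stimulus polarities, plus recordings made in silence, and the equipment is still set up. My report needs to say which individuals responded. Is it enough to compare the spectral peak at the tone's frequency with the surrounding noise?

**Best answer**

That comparison will find most responders, but it can overlook a few. A carrier fc modulated at fm consists of three components: fc itself and the sidebands fc − fm and fc + fm. Following any of these is an FFR, and a healthy person can show a clear sideband response with nothing detectable at the carrier. Your decision should therefore cover all the usable components.

Write down those three frequencies before opening the results, and cross out any that land on a harmonic of your mains supply. Call the number remaining K. Activity at fm reflects the envelope and gets its own analysis.

Next, form a time-domain average for each polarity and take their difference, because summing removes the carrier and sidebands. Having both polarities is essential if fc is a multiple of fm, since envelope harmonics then overlap your targets. Take an FFT, with no zero padding, over a window containing an integer number of cycles of every target.

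For each target, calculate R = target power / mean power of M neighboring bins. Leave other response frequencies and mains harmonics out of those bins. With no response and locally flat noise, R follows F(2, 2M).

**Score "yes" whenever at least one target has p < 0.05/K.** With M = 20, R must exceed 4.05 for two targets or 4.54 for three. Use an identical criterion for all participants.

To see how often noise passes, feed matching numbers of silent epochs through the entire analysis. Then collect a run with the earphone tube pinched shut, as electrical leakage can mimic all three components.

State where each person responded. Sideband-only cases count, though their prevalence and repeatability are poorly established, so a second visit is informative. When every target fails, inspect noise levels and trial numbers and write "not detected," without inferring a hearing problem.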